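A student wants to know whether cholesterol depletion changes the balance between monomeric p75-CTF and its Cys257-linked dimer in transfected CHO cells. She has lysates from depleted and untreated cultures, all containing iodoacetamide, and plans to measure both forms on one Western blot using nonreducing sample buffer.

1. How could her buffer distort the answer?

Without reductant, p75-CTF can smear and lose monomer signal despite iodoacetamide, probably through aggregation. This could inflate her dimer-to-monomer ratios.

2. What should she use instead?

Every sample should receive 1% β-mercaptoethanol and identical heating. This clears the smear while keeping the transmembrane-linked dimer, which the usual 5% can reduce.

3. How can she check that amount, given that it comes from only one laboratory?

She should run one lysate at 0%, 1% and 5% in spaced lanes, looking for clear monomer alongside retained dimer.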